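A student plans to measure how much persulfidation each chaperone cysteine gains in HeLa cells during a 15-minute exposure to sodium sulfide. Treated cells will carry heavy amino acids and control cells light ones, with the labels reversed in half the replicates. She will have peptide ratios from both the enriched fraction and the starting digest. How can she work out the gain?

Each enriched ratio is approximately the true fold change multiplied by the mixing imbalance. Non-cysteine peptides in the starting digest estimate that imbalance. With all ratios expressed as treated over control, it follows that:

Fold change = enriched ratio ÷ median non-cysteine input ratio.

Dividing by the enriched median would cancel any widespread gain.

The bigger issue is whether the treatment creates a gain at all. In HEK293 cells, half an hour with 200 μM sulfide salt produces almost no measurable site increases, while the same exposure to Na₂S₄ elevates nearly everything quantified. The HeLa site response isn't established. Laboratories also obtain differing results, for reasons unknown, and longer salt treatments raise overall persulfidation in several other cell types.

A fold change near one could thus reflect either little induction or a faulty measurement. A polysulfide control helps separate these, so she should first compare both sulfide and Na₂S₄ with vehicle in her HeLa assay. Two flat responses call for checking reagents, enrichment and normalization. A response to polysulfide alone makes other sulfide doses and times worth trying. A sulfide response means she can start the chaperone experiment.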